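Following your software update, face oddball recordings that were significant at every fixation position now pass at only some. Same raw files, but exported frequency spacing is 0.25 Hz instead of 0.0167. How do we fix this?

The FFT is almost certainly now running on 4-second segments instead of your full 60-second sequences, since frequency spacing is one over duration. That buries the narrow oddball peaks in more noise, so weaker fixation positions fail first. Assuming a 1.2 Hz oddball, it also now falls between bins.

I can't tell which setting changed, so check the duration of the data entering the FFT. If it's 60 seconds, start at step 1, and if it's 4, start at step 2.

1. Look for a Welch, window length or fixed FFT length default. Set it to one untapered FFT over the whole sequence, and check that the export isn't rebinning. Zero-padding short segments would restore the spacing without recovering the resolution.

2. Re-epoch from the raw files with automatic segmentation off. Exclude the fades and crop to whole oddball cycles, which is 72 cycles for 60 seconds at 1.2 Hz.

3. Average the full sequences in the time domain within each fixation position, then take the FFT. Averaging consecutive 4-second chunks can cancel a 1.2 Hz response while leaving a 6 Hz base looking healthy.

4. Check the target and noise bins against your old settings. Ten bins on each side used to cover about ±0.17 Hz but now cover ±2.5 Hz, pulling other harmonics into the noise estimate. Keep the same harmonics, channels and threshold as before.

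Try one participant first. You should get 0.0167 Hz spacing and essentially the original z-scores. If the spacing returns but the scores don't, compare the reference, filters, artefact rejection and amplitude versus power output. Once they match, rerun everything processed since the update, including positions that still pass.

If the segment length can't be changed, reinstall the previous version, or export the cleaned time series and run the FFT in MATLAB or Python. Keep that participant's file and results as a test for future updates.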